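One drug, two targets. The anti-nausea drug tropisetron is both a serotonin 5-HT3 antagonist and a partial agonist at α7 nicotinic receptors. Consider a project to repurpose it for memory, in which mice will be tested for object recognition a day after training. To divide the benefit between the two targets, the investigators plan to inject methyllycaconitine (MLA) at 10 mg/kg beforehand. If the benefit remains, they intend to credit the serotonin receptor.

Such a result would be inconclusive. Although MLA is a potent α7 antagonist in vitro, this dose appears, on slender evidence, to occupy only about one sixth of the receptors in mouse brain. Tropisetron could then retain its effect even if it acted wholly through α7.

Why is the figure so low? The likely explanation is that little MLA enters the brain. It is also possible that the measurement understates blockade in life, for instance if MLA comes off the receptors while tissue is prepared. The decision does not depend on which is right, since a negative result requires evidence of a working blocker in both cases.

Obtain that evidence locally, because experience with MLA differs between laboratories. Using the intended route, timing and task, compare a vehicle group with groups given a known selective α7 agonist, with and without MLA. If this agonist still improves memory after MLA, persistence of tropisetron's effect says nothing about its target.

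In a new experiment, one practical course is to let measured brain occupancy guide the choice of blocker and dose. NS-6740 desensitizes α7 with little channel opening and occupies nearly every brain α7 receptor at 10 mg/kg subcutaneously. Injected 10 minutes before the agonist and 40 minutes before training, it eliminates the 24-hour recognition benefit of BMS-933043 (0.3 mg/kg subcutaneously) in male C57Bl/6 mice. For tropisetron, this schedule is a starting point to test.

NS-6740 also inhibits 5-HT3A receptors at micromolar concentrations in vitro, which must be weighed when the drug under study shares that target. Include a group receiving only the blocker, ideally under conditions in which untreated mice remember well enough for a deficit to be seen.

Treat a properly controlled block, including one by MLA, as support for an α7 contribution. When unverified MLA leaves the benefit standing, carry both mechanisms forward.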